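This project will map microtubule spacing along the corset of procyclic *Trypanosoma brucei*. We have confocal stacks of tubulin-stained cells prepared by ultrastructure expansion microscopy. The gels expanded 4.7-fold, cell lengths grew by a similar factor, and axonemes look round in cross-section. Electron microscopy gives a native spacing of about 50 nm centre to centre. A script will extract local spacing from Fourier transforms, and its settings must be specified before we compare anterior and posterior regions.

We will measure the period before fixing the search window. Scaling predicts 235 nm, but this corset typically shows about 300 nm, an apparent sixfold expansion, even when gel, cell length and axonemes agree.

In about ten flat patches, we will search 190–470 nm perpendicular to the microtubules. We will accept the dominant band if its inverse transform reproduces the stripes and the remainder largely lacks them. The automated window will surround the measured mean and cover patch variation, probably 240–380 nm. We will report period divided by 50 nm alongside the gel factor.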